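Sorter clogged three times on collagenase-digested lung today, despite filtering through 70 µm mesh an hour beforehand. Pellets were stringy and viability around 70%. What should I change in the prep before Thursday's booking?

Stringy pellets point to DNA from dead cells, which pulls the suspension back into clumps after filtering. The main changes are to add DNase and to filter again immediately before sorting.

Include DNase I at about 100 µg/ml in the digest and 25 to 50 µg/ml in the sort buffer. It needs divalent cations, so use HBSS with calcium and magnesium plus 1 to 2% BSA, and leave out EDTA. If a pellet is still stringy, resuspend it in 100 µg/ml DNase for 10 minutes at room temperature before filtering. DNase works slowly on ice, so this step does more than the maintenance dose.

Reduce the cell death too. Mince finely, limit digestion to about 30 to 40 minutes at 37°C with gentle agitation, and avoid vortexing or forcing tissue through the mesh. Keep red cell lysis to one or two minutes, spin at 300 to 400 g for five minutes, and loosen the pellet before adding buffer. Hold the cells on ice afterward, aiming for viability above 85%.

At the sorter, pass each tube through a 35 to 40 µm strainer just before loading. Run at about 5 million cells per ml through a 100 µm nozzle, or 130 µm for large stromal or epithelial cells, and ask the operator beforehand because changing nozzles takes setup time. Load small aliquots and keep the rest cold.

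If you can, test one lung before Thursday by leaving the finished suspension on ice for an hour and checking it under a microscope. Returning strands mean it needs more DNase treatment. Compact clumps without strands suggest cell adhesion, in which case wash after the DNase step and sort in calcium- and magnesium-free buffer with BSA and 2 mM EDTA. If viability stays near 70%, use magnetic dead cell removal, or enrich for your target population first, and allow for some cell loss.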